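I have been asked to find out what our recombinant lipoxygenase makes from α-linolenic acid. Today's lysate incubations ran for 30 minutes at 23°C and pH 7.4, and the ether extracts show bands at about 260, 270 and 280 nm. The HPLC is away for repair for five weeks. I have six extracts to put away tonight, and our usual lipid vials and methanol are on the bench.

Those bands could include the 15,16-epoxytriene, which apparently survives this workup even though leukotriene A4 would not. Five weeks in methanol could turn it into a 1:1 pair of 9-methoxy-16-hydroxy compounds that I might credit to the enzyme. I will remove water, evaporate without heat and store the extracts in dry acetonitrile under argon at −80°C, keeping one portion in methanol. A pair growing only there would indicate surviving epoxide. Acetonitrile storage is untested, so I will also run a fresh extract when the instrument returns.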